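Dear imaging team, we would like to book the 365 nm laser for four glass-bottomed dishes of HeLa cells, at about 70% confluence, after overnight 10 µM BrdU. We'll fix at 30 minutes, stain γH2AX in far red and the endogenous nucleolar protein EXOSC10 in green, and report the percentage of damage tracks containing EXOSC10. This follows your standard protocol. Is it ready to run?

Thanks for the details. One thing distinguishes your target from many that we image: it starts out gathered in a small part of the nucleus. With that distribution, modest gains elsewhere are easily lost beside the bright regions, and there is probably only a small mobile fraction to produce them.

In your green channel, nucleoli will dominate, and tracks that have recruited EXOSC10 may look empty. Your percentage would come out low, so please add a step that releases the protein into the nucleoplasm.

One hour before each dish is irradiated, add 2 µL of 40 µM actinomycin D to its 2 mL of medium, giving 40 nM. Keep it present if you change to imaging medium. Bring a drug-free dish to irradiate for comparison, plus unirradiated dishes with and without drug to check redistribution and background γH2AX.

Please don't borrow a concentration from a general transcription shutoff protocol. You want preferential inhibition of RNA polymerase I, and micromolar doses also block polymerase II, which impairs EXOSC10 recruitment. If your stock is labelled by mass, aim for about 50 ng/mL in the dish.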